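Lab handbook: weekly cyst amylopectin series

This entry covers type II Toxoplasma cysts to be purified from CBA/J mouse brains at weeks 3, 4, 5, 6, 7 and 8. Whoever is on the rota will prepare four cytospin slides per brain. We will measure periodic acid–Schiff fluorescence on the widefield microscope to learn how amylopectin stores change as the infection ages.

1. Fix slides in 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, and hold them in PBS at 4 °C. Methanol fixation and storage at −20 °C give fainter staining in purified mouse brain cysts of one type II line.
2. Follow the same procedure whoever is on duty, because a change in preservation could pass for a change in amylopectin.
3. Keep any series prepared entirely in methanol, since it still shows the overall trend.
4. Analyze each method's intensities separately, because pooling mixes handling with biology. Enter only paraformaldehyde slides in this series.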